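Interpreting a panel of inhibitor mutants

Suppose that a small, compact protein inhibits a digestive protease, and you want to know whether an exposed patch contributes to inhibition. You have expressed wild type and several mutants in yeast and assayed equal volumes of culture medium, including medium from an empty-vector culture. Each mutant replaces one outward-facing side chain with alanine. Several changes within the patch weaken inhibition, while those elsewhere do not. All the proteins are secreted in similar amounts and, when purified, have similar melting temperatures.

A hasty calculation that divides each mutant's inhibition by that of wild type will overstate what weak mutants retain if the medium itself inhibits the protease a little. Correct for that background, and the panel can be read in the ordinary way.

More elaborate mapping is needed when activity has been lost through a large deletion, which can disable an intact neighboring element despite normal expression. One then tiles the region and its flanks with small deletions, tests fragments alone, and uses same-length replacements to recognize spacers. These mutants, however, each exchange a single surface side chain. No segment is missing and no spacing has been shortened. Cutting pieces out of this compact fold would probably just destroy it, so proceed with the substitutions you have.

1. Measure initial protease rates for wild type, mutants and empty vector in the same experiment. Choose a dilution at which inhibition is roughly proportional to the amount of inhibitor, since an excess can conceal defects.

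2. Express each signal as the decrease in rate relative to protease with buffer alone.

3. Calculate retained activity as (mutant − empty vector)/(wild type − empty vector). A value of one means full activity, and zero means none.

4. Repeat with independent cultures, and use the variation among them to distinguish partial activity from complete loss.

5. Present secretion levels and melting temperatures beside the activities. Their similarity here argues against a shortage of protein or general destabilization.

6. Mark the damaging substitutions on the structure, together with the harmless ones, to show the extent of the sensitive surface.

Several separate changes in one patch impair inhibition, while changes elsewhere leave it intact. Provided that these differences exceed replicate variation, report that the patch contributes to inhibition and list the residues that matter most.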